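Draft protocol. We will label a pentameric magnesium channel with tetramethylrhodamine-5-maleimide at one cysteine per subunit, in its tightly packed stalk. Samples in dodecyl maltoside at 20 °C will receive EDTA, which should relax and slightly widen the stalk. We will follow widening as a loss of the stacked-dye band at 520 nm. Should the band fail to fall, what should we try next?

Comments. The draft measures distance with a signal that also requires a particular alignment. Two probes on stubby attachments can be pressed close together yet be unable to turn towards each other. Relaxing their support may then help them pair, even as it moves them apart.

This rhodamine has almost no linker, and the packed stalk could keep it from lying face to face with a neighbour. A flat or rising band might therefore lead you to discard a working preparation. Stacking does rise on opening at one site in a tetrameric channel, probably for this reason, though in your pentamer that is only a suspicion.

Before trying more EDTA, measure separation by energy transfer between identical dyes (homo-FRET), which needs no stacking.

1. Label one batch at 0.05 dye per subunit and another at 0.5, so that labelled pentamers carry mostly one dye or mostly several.
2. Record anisotropy with and without magnesium. Widening should raise it in the heavy batch and leave the sparse batch nearly unchanged.
3. Confirm that mean lifetime is constant across batches and conditions, since quenching can also raise anisotropy.
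4. Measure A520/A554 in independently established compact and relaxed states, and use it only as a marker of those states, whichever way it moves.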